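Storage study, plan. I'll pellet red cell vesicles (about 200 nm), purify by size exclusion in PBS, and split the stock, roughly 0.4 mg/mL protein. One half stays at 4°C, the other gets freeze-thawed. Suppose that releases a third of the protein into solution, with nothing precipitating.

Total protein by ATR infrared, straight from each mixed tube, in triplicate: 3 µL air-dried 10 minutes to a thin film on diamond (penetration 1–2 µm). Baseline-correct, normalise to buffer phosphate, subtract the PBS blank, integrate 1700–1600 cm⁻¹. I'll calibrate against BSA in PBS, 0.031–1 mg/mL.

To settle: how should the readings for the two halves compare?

I start with what lands on the crystal. Each 3 µL drop holds about 1.2 µg of protein, and freeze-thawing moves 0.4 µg of that into solution without removing any. Both drops also carry roughly 30 µg of PBS salts, so their protein-to-phosphate ratios are identical.

Could the freed protein coat the diamond and be overcounted? A monolayer is roughly 2 ng/mm², so a footprint of about 5 mm² saturates at 10 ng, around 1% of the total. Even weighted severalfold for sitting in the strongest field, that contributes a few percent, and vesicles adsorb too. A large bias would need much more protein segregating at the surface.

Could intact vesicles hide their contents? At 200 nm, and thinner once collapsed, they are well within the 1–2 µm penetration depth. The whole deposit is mostly salt and averages roughly 3 µm thick, so I don't assume it is all sampled equally. However, both halves form much the same salt film, and phosphate normalisation largely corrects for how much is seen. Vesicles diffuse more slowly than free protein, but still cross a few micrometres in seconds, so I see little reason for strong layering as the film finishes drying. Their phospholipid contributes slightly to the phosphate region, but equally in both halves.

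I expect the two halves to read the same within drying scatter, about 0.4 mg/mL in BSA equivalents, comfortably inside the calibration. The released third still contributes to amide I, so measuring leakage would require separating vesicles from solution first.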